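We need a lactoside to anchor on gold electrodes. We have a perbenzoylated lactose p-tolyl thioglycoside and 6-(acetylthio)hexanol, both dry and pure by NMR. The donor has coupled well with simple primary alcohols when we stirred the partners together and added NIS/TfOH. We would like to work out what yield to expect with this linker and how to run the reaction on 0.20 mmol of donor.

Activate the donor alone with one equivalent of promoter, and add the linker only after the donor has been consumed. This order follows from how the yield comes about.

A thioglycoside reacts because an electrophile attacks its sulfur. Your linker contains a second sulfur, in its thioester. In a premixed flask, the balance is therefore:

Promoter added = promoter spent on donor + promoter spent on acceptor + promoter remaining.

With simple alcohols, the middle term is negligible. With a thioester it probably is not, and it costs you twice by wasting promoter and damaging the limiting partner. Six carbons of separation offer no protection from a dissolved reagent. Premixing can thus give almost no product, with either NIS/TfOH or p-toluenesulfenyl chloride (p-TolSCl)/AgOTf.

Withholding the acceptor makes the middle term zero during activation. Matching promoter to donor brings the last term close to zero before the acceptor arrives. These two conditions give the procedure.

1. Stir 0.20 mmol of donor with activated 4 Å sieves in 2 mL of dry dichloromethane for 30 minutes, then cool to −78 °C.
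2. Add 0.60 mmol of AgOTf in 1:1 ether/dichloromethane and stir for five minutes.
3. Inject exactly 0.20 mmol of p-TolSCl. Its color should fade in seconds.
4. Confirm donor consumption by TLC, usually within ten minutes. If color or donor remains, check the reagents before continuing.
5. Run 0.18 mmol of linker in dichloromethane slowly down the cold wall.
6. Warm to −20 °C over an hour. Once the linker is gone, quench with diisopropylethylamine and filter through Celite.

Yields around 70% are possible, but assume 50% until you have run a small pilot. The competing attack is inferred from limited evidence, so verify the product mass and the S-acetyl NMR signals near 2.3 and 195 ppm. The argument also assumes that the activated donor survives the wait. If it does not, use an imidate or introduce the sulfur afterward.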